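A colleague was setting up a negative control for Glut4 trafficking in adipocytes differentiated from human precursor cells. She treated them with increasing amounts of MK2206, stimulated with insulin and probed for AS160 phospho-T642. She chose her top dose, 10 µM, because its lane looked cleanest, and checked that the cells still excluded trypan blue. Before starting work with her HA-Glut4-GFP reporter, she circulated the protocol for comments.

The dose is not yet justified. Mouse adipocytes can lose their entire translocation response while retaining considerable T642 phosphorylation, so she may have rejected doses that already worked. Dye exclusion says nothing about specificity. Findings differ among laboratories, and she should compare both readouts in her human cells.

She should test vehicle and half-log dilutions spanning 0.01–10 µM, using two hours without serum, 60 minutes of inhibitor and 30 minutes with or without 1 nM insulin. Surface HA staining without permeabilization will give background-corrected HA/GFP ratios, ideally from about 50 cells per condition in three or more experiments. The right dose is the smallest for which (insulin with drug − drug alone) / (insulin with vehicle − vehicle alone) meets a preset limit, such as 0.10.

At that dose, near-endogenous expression of drug-resistant Akt2-W80A should recover the uninhibited insulin dose-response, while having no effect without drug. Its resistance is established only through 1 µM, which is another reason to avoid 10 µM if less suffices. Her blots remain useful as evidence of Akt engagement.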